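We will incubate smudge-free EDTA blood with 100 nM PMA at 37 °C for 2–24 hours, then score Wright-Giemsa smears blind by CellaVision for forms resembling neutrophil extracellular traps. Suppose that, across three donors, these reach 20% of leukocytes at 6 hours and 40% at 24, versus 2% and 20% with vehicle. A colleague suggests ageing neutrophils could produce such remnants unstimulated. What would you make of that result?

Let's ask what we would see if PMA did nothing. Neutrophils would still age in warm EDTA blood, and some would break into remnants on the slide, but both tubes would score alike. Our vehicle measures that background: 2% at 6 hours and 20% at 24. To explain the early PMA result, ageing would have to contribute ten times what we observe. By 24 hours it could account for half the signal, and cell loss also makes the denominator less reliable.

Next we ask what the images register, which is spread chromatin and lost cell boundaries. PMA-treated cells that rupture during smearing could look like cells that had already released traps, and EDTA may limit cation-dependent steps of release. However, PMA activates protein kinase C directly, and a response over several hours fits NET formation. This limits how firmly we name the forms, but the excess still depends on PMA.

We should conclude that PMA induces NET-like forms well beyond spontaneous ageing, with 6 hours giving the cleanest comparison, an excess of 18 percentage points. Our colleague is right about the late background, so the further rise to 40% shows little additional PMA effect. Calling these confirmed NETs would need myeloperoxidase or elastase staining on extracellular DNA.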